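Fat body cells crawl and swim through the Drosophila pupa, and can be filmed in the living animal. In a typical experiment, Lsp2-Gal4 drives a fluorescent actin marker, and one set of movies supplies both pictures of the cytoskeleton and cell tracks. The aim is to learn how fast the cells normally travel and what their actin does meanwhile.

The marker binds the filaments that propel the cell, so measured speed equals unlabelled speed × (1 + b), where b is the marker's bias. Choose LifeAct-GFP, which does not significantly change speed here. Utrophin-GFP slows cells and visibly distorts actin. GMA-GFP alters speed without those distortions, despite earlier use in these cells, so neither appearance nor precedent establishes b.

To estimate it, track nuclear mCherry with and without the marker. Then b = labelled speed / unlabelled speed − 1. Calculate its confidence interval across pupae, since even LifeAct is not proven inert.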